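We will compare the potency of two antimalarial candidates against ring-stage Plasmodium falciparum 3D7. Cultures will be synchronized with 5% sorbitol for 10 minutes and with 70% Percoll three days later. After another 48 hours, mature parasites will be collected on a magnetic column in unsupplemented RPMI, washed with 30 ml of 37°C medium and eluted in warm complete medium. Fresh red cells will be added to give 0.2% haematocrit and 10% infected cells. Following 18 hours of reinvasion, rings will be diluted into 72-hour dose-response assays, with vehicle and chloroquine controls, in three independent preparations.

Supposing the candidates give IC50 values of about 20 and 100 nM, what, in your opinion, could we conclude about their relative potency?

I first ask what these methods rely on. Sorbitol selects rings by lysing the more permeable cells carrying mature parasites, while magnetic capture needs paramagnetic haemozoin. Both are established for asexual P. falciparum, and 3D7 has the required properties. The timing also fits its roughly 48-hour cycle: three days after sorbitol I expect mature stages for Percoll, and mature stages again 48 hours later.

Could the column stress the parasites enough to distort drug responses? A spell in unsupplemented RPMI might cost some viability, but capture is gentle, and elution restores warm complete medium. More importantly, the assay uses their progeny. Badly damaged schizonts fail to produce rings, which mainly lowers yield. To create a fivefold gap, stress would have to persist through reinvasion and sensitize parasites to one candidate far more than the other. I think that unlikely, especially with normal vehicle growth and the usual chloroquine IC50.

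I would conclude that the 20 nM candidate is about five times as potent as the 100 nM candidate at inhibiting 3D7 growth under these conditions, given well-defined curves across the three preparations. Since 72 hours spans more than a full cycle, this describes potency in cultures started as rings, without establishing ring-specific action or speed of killing.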